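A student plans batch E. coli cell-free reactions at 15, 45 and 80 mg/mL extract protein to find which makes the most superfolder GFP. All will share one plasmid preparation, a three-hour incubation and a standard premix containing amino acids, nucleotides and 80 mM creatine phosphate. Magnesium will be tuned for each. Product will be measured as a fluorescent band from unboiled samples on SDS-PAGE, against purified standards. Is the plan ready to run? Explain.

Model answer: The obvious concern is that concentrated extract fluoresces strongly, but electrophoresis separates this background from the product.

The weaker point is that one formulation serves a wide range of concentrations of the active material. Holding everything else constant looks fair, yet if an ingredient's optimum moves across that range, the comparison favours whichever condition the formulation was developed for.

Here that condition is 15 mg/mL, and the ingredient is the nucleoside triphosphates (NTPs). With the standard amount, the 80 mg/mL reaction can yield about 80% less than the dilute one, and extra magnesium is unlikely to help even at 45 mg/mL. The student would blame the extract for a loss that is largely recoverable. The cause is uncertain, although nucleotide consumption and ATP's ability to keep proteins soluble may both contribute.

The plan therefore needs changing, because the best NTP level climbs as extract is added. The student should supply NTPs separately, with 1× meaning 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP, and test 1×, 2× and 3× at every extract concentration. Simply doubling them throughout could handicap the dilute reaction, which high NTPs inhibit. A good start at 80 mg/mL is 2× with about 14 mM added magnesium, while 45 mg/mL may need less than 2×. Magnesium should then be retuned, and the three concentrations compared at their own optima on separate days.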